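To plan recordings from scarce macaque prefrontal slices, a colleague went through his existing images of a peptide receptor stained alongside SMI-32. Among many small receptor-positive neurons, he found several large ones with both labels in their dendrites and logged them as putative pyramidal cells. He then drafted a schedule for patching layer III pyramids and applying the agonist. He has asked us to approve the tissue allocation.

Some large SMI-32-positive neurons in macaque cortex are multipolar and probably interneurons. They could explain every cell he logged, leaving him patching pyramids that lack the receptor. He should drop "putative pyramidal," and approval should await two checks, since the existing evidence is too limited to predict the answer. He must trace those cells for a pyramidal soma and a main dendrite rising toward the pia, then repeat his receptor staining unchanged alongside neurogranin. If both support pyramids, proceed. If both oppose, target multipolar cells. A split result leaves the target unresolved.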